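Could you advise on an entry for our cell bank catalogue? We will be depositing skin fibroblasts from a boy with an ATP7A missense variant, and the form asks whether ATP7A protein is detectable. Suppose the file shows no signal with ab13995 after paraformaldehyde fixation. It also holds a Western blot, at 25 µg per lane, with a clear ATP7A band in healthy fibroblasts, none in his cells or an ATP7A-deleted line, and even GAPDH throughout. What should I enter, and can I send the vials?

Enter "no detectable ATP7A protein" and send them.

A missense fibroblast line can be wrongly catalogued as lacking ATP7A when the claim rests on microscopy alone, because some lines that fail to stain have a normal band. Your file already answers that concern, since his lysate has no band either. The healthy lane shows that detection worked, the deleted lane identifies the band as ATP7A, and the even GAPDH shows that his sample was properly loaded. The straightforward reading is correct, and this entry needs no further experiment.

1. Mark the protein field as not detectable.
2. In the evidence field, write "ATP7A not detected by immunofluorescence or Western blot, with healthy and ATP7A-deleted fibroblasts as blot controls".
3. Record the antibody, the fixative and the 25 µg load, so that users can reproduce the conditions.
4. Attach the micrographs and the blot, including its GAPDH panel.

Put the missense change in the genotype field and submit the deposit as planned.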